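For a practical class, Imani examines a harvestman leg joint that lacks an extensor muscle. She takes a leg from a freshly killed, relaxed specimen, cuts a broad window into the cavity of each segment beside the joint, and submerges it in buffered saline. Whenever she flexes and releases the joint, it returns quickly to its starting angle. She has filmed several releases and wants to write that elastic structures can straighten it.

**Question 1. What is the usual way to interpret such recoil, and when does it fail?**

Recoil away from the body is usually credited to elasticity. That inference fails if the leg still confines its hemolymph, as it may when the coxa, its basal segment, narrows strongly. Flexing such a leg raises its internal pressure, which can reopen the joint without help from the trunk or a spring in the joint.

**Question 2. Does that difficulty affect Imani's specimen?**

It does not. The broad windows connect the cavity on each side of the joint directly to the bath. Fluid flows out as she bends it, so no pressure is stored, whatever the shape of the coxa. Removing the coxa would settle nothing further.

**Question 3. How should she finish her report?**

She should time the return from comparable bends, describe the preparation, and state that the rapid recovery supports elastic extension, just as she intended. Her claim concerns what the joint can do passively. It leaves open whether a walking harvestman also uses pressure or contact with the ground.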